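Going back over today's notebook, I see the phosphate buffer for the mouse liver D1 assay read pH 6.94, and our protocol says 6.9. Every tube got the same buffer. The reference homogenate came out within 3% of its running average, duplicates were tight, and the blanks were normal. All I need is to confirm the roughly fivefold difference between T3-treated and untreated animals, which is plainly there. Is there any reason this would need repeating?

No, there is no reason to repeat it. A reading of 6.94 rounds to the specified 6.9, and the difference is about the everyday uncertainty of a pH meter. D1 activity changes very little over that interval, and every tube had the same buffer, so it cannot account for a fivefold difference.

Your reference homogenate, duplicates and blanks all show that the assay performed normally. Leave the measured pH in the notebook and use the result.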